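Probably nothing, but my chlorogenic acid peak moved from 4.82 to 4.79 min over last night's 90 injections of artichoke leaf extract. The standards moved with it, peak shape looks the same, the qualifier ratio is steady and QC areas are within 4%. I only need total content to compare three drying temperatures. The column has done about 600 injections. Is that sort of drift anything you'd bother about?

No, I wouldn't bother about it. A shift of 0.03 min is about 0.6% over 90 injections, which is normal with small changes in temperature or mobile phase. The standards moving with it and the steady qualifier ratio support the peak's identity, and QC areas within 4% are fine for comparing drying temperatures.

Go ahead and quantify the batch, reporting on a dry matter basis so that residual moisture doesn't skew the comparison. Keep using the column until you see broadening, tailing or steadily rising pressure.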